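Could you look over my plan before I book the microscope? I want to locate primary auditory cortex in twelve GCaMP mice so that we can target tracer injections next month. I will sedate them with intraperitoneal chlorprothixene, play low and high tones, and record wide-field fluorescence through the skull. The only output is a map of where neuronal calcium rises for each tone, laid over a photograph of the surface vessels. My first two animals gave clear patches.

Your readout is neuronal calcium, and the vessels serve only as landmarks. Chlorprothixene causes trouble when arteriolar dilation is the endpoint, because it can nearly eliminate that response while wide-field calcium appears almost unchanged. That situation calls for awake imaging or about 1% isoflurane without the sedative.

Here you can keep your preparation. Average the trials for each tone, compute (response fluorescence − baseline fluorescence) / baseline fluorescence at each pixel, and overlay the maps on your photograph. Labs report differing sedative effects, so confirm that the patches recur in separate halves of your trials.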